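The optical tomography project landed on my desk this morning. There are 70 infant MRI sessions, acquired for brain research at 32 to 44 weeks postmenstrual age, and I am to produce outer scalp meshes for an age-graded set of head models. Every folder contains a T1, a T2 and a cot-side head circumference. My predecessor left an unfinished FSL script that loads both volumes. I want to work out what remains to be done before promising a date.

The script's inputs need changing first. I would have assumed a second contrast was harmless, but with T2 included, Betsurf's typical scalp error can be nearly twice as large, and its 95th percentile grows even more. Reserving T2 for the older babies wouldn't avoid this.

My default will be automatic T1 thresholding, which is about as accurate overall as T1-only Betsurf and less prone to severe local misses. The threshold is whichever value maximises w0 × w1 × (m0 − m1)², where the w terms are the dark and bright voxel fractions and the m terms their mean intensities. I'll fill the result along all three axes and extract a shell one voxel thick. Screening beforehand for cropping, movement and swelling could cost half the sessions.

These expectations are provisional, and outlines drawn on T1 may flatter T1 methods. I'll budget for tracing about a dozen heads across the ages, with a colleague repeating two. Two-way boundary distances will show whether thresholding or T1-only Betsurf has smaller tail errors here. The cot-side circumferences will reveal any overall size bias.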